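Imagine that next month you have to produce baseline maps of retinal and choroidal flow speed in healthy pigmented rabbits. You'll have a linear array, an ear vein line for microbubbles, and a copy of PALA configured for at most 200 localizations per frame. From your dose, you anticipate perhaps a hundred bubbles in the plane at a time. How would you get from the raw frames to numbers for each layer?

Every vessel in your map is built from detections collected frame by frame, and anything beyond the cap is thrown away. You might think 200 leaves plenty of room. Yet with that setting, PALA can wipe out the rabbit's retinal layer altogether.

So if the retina is blank, leave the probe alone. Rerun those very frames with just the cap switched off, and log the counts. Do connected vessels stand out against the vitreous? Then the cap hid them. If they don't, turn to filters, plane, sensitivity and perfusion.

That uncapped picture contains too many false localizations to give you numbers. For those, there is a pipeline that shows both layers cleanly at 15.625 MHz and 1,000 frames per second. You register frames by phase correlation, apply singular value decomposition with an adaptive cutoff across 800 frames, and add a 50 Hz high-pass filter. You subtract the standard deviation of vitreous intensity from the entire dataset, split by flow direction, and localize with a 3 × 3 pixel Gaussian kernel. Then you link by Kuhn-Munkres assignment and keep tracks lasting at least 10 consecutive frames. The credit goes to the combination, so begin by copying every step.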